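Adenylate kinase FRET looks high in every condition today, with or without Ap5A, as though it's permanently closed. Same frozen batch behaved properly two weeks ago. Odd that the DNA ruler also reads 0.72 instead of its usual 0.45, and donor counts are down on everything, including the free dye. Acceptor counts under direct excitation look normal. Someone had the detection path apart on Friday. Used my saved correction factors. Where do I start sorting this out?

Start with the donor detection arm, which was probably misaligned or reassembled incorrectly on Friday. Free dye and a DNA ruler can't close, and normal acceptor counts largely clear the shared optics. Losing donor photons inflates every efficiency when you use the old gamma. Going from 0.45 to 0.72 implies you are collecting roughly a third of the usual donor signal, enough to make open kinase look closed.

Ask what was moved, then put free donor dye on and check its laser power against your records. On a confocal setup, the likeliest fault is the donor detector, its lens or its own pinhole sitting off the beam. Note the positions, then adjust laterally and in focus while watching the counts. If they climb back, you've found it. If they peak low, look for a wrong or tilted emission filter, a leftover neutral density filter or a loose fiber. Then check the splitting dichroic's identity, orientation and seating, particularly if absolute donor leakage into the acceptor channel has changed. If the optics all look right, swap detectors, with power off while exposed, to see whether the loss follows the detector.

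Once counts recover, remeasure background, leakage, direct excitation and gamma, because the saved values won't be reliable after realignment. Use donor-only and acceptor-only samples plus, with alternating excitation, at least two DNA rulers of different efficiency. When your ruler reads 0.45 again, run a fresh kinase aliquot with and without saturating Ap5A. I'd expect the usual shift to return, and nothing so far points to a bad batch.

Before touching anything, record the ruler and single-dye controls in the current state. Those may let you rescue today's data with new leakage and gamma values, probably both about threefold higher. Redo the burst selection too, since dim donors bias it toward high FRET. The same recalibration will keep you working if the repair has to wait, though I'd repeat anything intended for publication.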